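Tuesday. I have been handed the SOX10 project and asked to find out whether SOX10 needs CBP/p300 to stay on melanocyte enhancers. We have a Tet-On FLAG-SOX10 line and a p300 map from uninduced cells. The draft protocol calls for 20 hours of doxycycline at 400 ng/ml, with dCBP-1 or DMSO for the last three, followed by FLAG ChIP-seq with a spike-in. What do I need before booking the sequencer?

Above all, I need equal SOX10 in the two arms, and equal doxycycline doesn't guarantee it. The degrader could push the transgene up. Half again as much protein would cancel a one-third drop in binding, and the spike-in wouldn't warn me. Evidence for such a rise is narrow, so I'll test our line.

I'll start by blotting nuclear FLAG quantitatively after the full schedule. If the bands differ, I'll try 100, 200, 300 and 400 ng/ml with degrader, extending or refining the range until one matches DMSO, preferably near native SOX10 levels. I can't just divide by abundance afterwards, since binding may be cooperative or saturated.

Then I'll do the ChIP at those doses, saving cells to confirm the match and the depletion. Our map lets me compare signal at p300-rich and p300-poor sites separately, which tells me more than counting peaks. I'll follow up with A-485, blotting again.

If occupancy survives all that, I can call CBP/p300 largely dispensable for keeping SOX10 bound over three hours.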